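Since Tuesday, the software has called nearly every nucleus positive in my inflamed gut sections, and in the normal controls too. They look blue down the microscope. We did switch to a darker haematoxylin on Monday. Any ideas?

The darker haematoxylin is almost certainly responsible. The software is probably reading dense blue as DAB, because its colour separation and threshold were set for the old counterstain. To confirm, view the DAB channel alone on a slide from before Monday and a new one. Blue nuclei showing up only in the new one settles it.

- Re-estimate the stain vectors first, ideally using a slide with only the new haematoxylin and a clean DAB-positive area. Reset the background on blank glass.
- Check that positivity is based on nuclear DAB optical density. A threshold on overall darkness will call any dark nucleus positive.
- Then reset the cutoff using a no-primary control and a known positive. Raising it without fixing the vectors can lose real weak positives.
- If nuclei are nearly blue-black, the software can't separate the colours reliably. Shorten the haematoxylin step or return to the old one. Existing slides can be uncoverslipped, rehydrated, lightened in acid alcohol and blued again, as DAB survives this.

If an old slide rescanned today also fails, look for changed scanner or analysis settings.

Compare a few fields with manual counts, including a lymphoid aggregate, where dense nuclei fail first, then reanalyse everything stained since Monday. If you're midway through a study, I'd go back to the old haematoxylin to keep the batches comparable.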